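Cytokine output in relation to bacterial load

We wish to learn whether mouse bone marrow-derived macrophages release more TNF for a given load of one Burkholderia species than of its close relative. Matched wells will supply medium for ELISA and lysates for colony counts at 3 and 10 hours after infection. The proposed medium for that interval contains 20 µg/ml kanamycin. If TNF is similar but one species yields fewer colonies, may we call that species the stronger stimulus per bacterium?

Start with how a count arises. Let B be the number recovered at 3 hours, and G the factor by which it changes over the next seven hours without antibiotic. The final count is N = B × G.

Now let d be the count with continued kanamycin divided by the count without it. The proposed experiment yields N = B × G × d.

It is tempting to set d to 1, since 20 µg/ml causes little or no killing in medium. In these macrophage cultures, however, that dose lowers recovery of two related Burkholderia species, so d is below 1 for both. Uptake of the drug by the cells is the likely explanation, though the algebra does not require it.

Next, compare the more sensitive species, s, with the more resistant one, r. Dividing each final count by its baseline removes B, leaving a relative growth of (Gs/Gr) × (ds/dr). The species multiply similarly without the drug, so the first term is near 1. But ds is smaller than dr, so the second term does not cancel, even with identical dosing. Species s looks like the worse survivor.

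Finally, divide the TNF reading, T, by the load. The result, T/(B × G × d), carries the same unequal factor, so an apparently stronger stimulus could simply reflect the drug's effect on the denominator.

To make d equal 1, remove the exposure.

1. Verify that the kill dose eliminates both species in the culture medium.
2. Infect at one bacterium per cell for an hour, then kill for two hours. Kanamycin at 500 µg/ml is workable here.
3. Wash thoroughly, measure B, and give the remaining wells antibiotic-free medium.
4. At 10 hours, collect medium for TNF and plate the lysates.
5. Plate some supernatant at each harvest, because extracellular growth is now unopposed.

Relate TNF to the loads from these drug-free wells.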